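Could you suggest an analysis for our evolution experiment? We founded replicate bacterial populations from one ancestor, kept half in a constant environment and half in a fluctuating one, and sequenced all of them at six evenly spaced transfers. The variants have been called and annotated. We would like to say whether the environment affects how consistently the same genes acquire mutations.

Above all, count how many time points each mutation appears at in each population, so that you can run your comparison with and without those detected only once.

The reason lies in the Jaccard index, J = |A∩B| / |A∪B|, where A and B are two replicates' sets of mutated genes. If you simply pool all transfers, each gene hit fleetingly in just one replicate enlarges the union and adds nothing to the intersection. This alone can create a treatment difference when lasting changes are equally repeatable. A frequency threshold is no substitute, since a variant can cross it once. Neither is subtracting chance overlap, which is tiny for short lists drawn from thousands of genes.

Here is the order of work.

1. Exclude ancestral, synonymous and low-frequency variants, then make the counts. Count individual mutations, or two unrelated blips in one gene will pass as persistence.
2. Give each population a full gene set and a persistent one, built from mutations detected at two or more transfers. Fixation is unnecessary.
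3. Tally the genes found only in the full set, and plot that tally against environment, read depth and sequencing batch.
4. For each version, average J within each environment and take the difference. Obtain a P value by permuting whole populations between environments, since pairs with a member in common are not independent.
5. Repeat after restoring high-frequency mutations that first appeared at the last transfer.
6. Present both versions with their effect sizes, resting conclusions about lasting parallelism on the persistent sets.

If the gap collapses and the less similar treatment carries more transient-only genes, transients are the likely explanation. If it remains, they are not the whole cause. Losing significance does not establish equality. Bear in mind too that sparse sampling can make the filter discard real adaptation, while hitchhikers and recurring mapping errors can pass it.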